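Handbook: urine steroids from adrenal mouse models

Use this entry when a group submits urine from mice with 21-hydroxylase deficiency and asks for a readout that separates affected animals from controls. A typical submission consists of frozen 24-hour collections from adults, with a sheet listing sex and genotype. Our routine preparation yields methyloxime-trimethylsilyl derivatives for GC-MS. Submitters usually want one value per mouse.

These urine profiles arise in two stages. Progesterone collects behind the enzyme block, because adult mouse adrenals have no CYP17A1. The animal then reduces and heavily hydroxylates it, yielding a metabolite that reasoning from human pathways overlooks.

1. Record full scans and compare genotypes of the same sex, because preset ions can hide the useful peak.
2. Seek trihydroxylated tetrahydroprogesterone, C21H34O5, because it rises in affected males and females alike. The added hydroxyls probably occupy positions 6, 11 and 16. Begin with the calculated ions at m/z 683, 652 and 562.
3. Inspect the retention index and full spectrum before choosing measurement ions, because tetrahydrocortisol has the same formula.
4. Interpret low tetrahydrocorticosterone only in females, because even normal males lack a detectable peak.
5. Label results tentative and semiquantitative if you have no authentic standard, because neither identity nor detector response is confirmed.
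6. Derive a cutoff for each sex, then check it in new genotyped mice and against plasma progesterone, because the evidence is limited to one line and age.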